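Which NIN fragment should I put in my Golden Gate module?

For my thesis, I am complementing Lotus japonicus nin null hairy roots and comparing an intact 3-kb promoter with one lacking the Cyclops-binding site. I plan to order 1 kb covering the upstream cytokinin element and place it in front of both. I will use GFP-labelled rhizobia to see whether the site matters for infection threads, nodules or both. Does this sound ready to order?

Make that module about 5 kb. Take the 472-bp core with roughly 2.4 kb of native sequence upstream and 2.2 kb downstream.

The 1-kb version does rescue, and its infection threads will look reassuring, but expect only about half as many root systems to bear infected nodules. Mutating the Cyclops site in that weakened construct removes nodules along with threads, so you would conclude that organogenesis needs the site. With the longer enhancer, the mutation still blocks root hair threads, but nodules form.

Check your intact construct against wild type first, scoring the fraction of transgenic root systems showing each process. Then count total and GFP-positive nodules separately and section some. The difference reveals nodules formed without infection. If you have a mutant that nodulates but is defective in infection, cross-check the infection effect there.

Why the flanks help is unresolved, and 5 kb is not an established minimum, so compare any shorter version alongside it. Keep your conclusion specific to the transgene unless you also test the chromosomal site, where deletion has a milder effect.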